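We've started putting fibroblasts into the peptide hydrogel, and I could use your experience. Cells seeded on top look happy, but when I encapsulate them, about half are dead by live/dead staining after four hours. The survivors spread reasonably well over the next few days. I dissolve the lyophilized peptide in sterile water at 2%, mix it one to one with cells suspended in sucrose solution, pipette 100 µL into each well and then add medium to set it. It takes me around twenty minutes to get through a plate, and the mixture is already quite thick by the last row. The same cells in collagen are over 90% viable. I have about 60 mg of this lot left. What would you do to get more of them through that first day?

My best bet is acid exposure before the medium goes on. Lyophilized peptides are usually TFA salts, a 2% solution can be pH 2 to 3, and sucrose provides no buffering. Cells seeded on top escape that exposure.

1. Check the pH of a cell-free mixture. If it is acidic, try 10 to 20 mM HEPES in the cell suspension and recheck. Bring a small stock aliquot toward neutral with dilute NaOH if it stays pipettable.
2. Mix only three or four wells' worth at a time and add medium within a minute or two. This also avoids shearing cells through thickening gel, so use wide-bore tips and few strokes.
3. Change the medium gently after about 5, 15 and 30 minutes, and use 30 to 50 µL gels so they equilibrate faster.
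4. Check the osmolality. Mixing 10% sucrose equally with peptide in water leaves it roughly half isotonic, so use 20% for the cells just before mixing or, more gently, 10% in both solutions.

For the next run, compare medium added at 1, 10 and 20 minutes, plus cells held in sucrose alone, and stain at four hours. Triplicate 50 µL gels will use about 5 mg of your 60 mg. If your old images show more death in the first-filled wells, suspect waiting time; more in the last suggests shear.

If viability stays low, try 0.5% final peptide or exchange the TFA for chloride.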